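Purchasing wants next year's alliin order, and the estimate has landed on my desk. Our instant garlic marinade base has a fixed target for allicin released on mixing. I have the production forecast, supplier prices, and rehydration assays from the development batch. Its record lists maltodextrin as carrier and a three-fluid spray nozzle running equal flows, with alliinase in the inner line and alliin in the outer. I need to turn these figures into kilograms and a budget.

Scaling up that assay could have me buying alliin just to waste it in the dryer. With alliinase innermost, alliin likely seeps into the slow-drying center and reacts early, which hurts more than exposing the enzyme would. I should expect at least a fifth of the attainable yield to be missing.

I will request a run with alliinase outermost and alliin innermost, then compare rehydrated yields, since the advantage needs confirming on our equipment. The order will be the total allicin required divided by the confirmed yield per unit of alliin, allowing for powder collection losses.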